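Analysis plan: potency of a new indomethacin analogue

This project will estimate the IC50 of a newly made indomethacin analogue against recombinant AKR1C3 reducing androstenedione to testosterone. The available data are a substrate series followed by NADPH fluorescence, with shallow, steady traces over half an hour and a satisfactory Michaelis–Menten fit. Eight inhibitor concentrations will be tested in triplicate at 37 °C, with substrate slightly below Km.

The primary endpoint will be testosterone measured by chromatography and mass spectrometry in stopped reactions. The analogue may dim NADPH fluorescence as its parent does, and inhibited slopes may be smaller than the signal loss without enzyme. Blank subtraction would then produce negative rates that dose-specific calibration could not rescue. The Km fit does not test this risk.

A pilot will establish that testosterone is the only product and accumulates linearly. Reactions will receive cold acetonitrile after one fixed interval, followed by internal standard, centrifugation, extraction and derivatisation for GC-MS. Substrate and product must be resolved. Area ratios will be calibrated against authentic testosterone with 1/x weighting, with a signal-to-noise ratio of 10 defining the quantification limit. Enzyme-free blanks containing inhibitor must show no product.

Rates will be calculated as product concentration divided by time, normalised to solvent-matched controls and fitted to activity = 100/[1 + ([I]/IC50)^h], with the slope factor h estimated.

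Since this approach is extrapolated from one substrate and inhibitor pairing, fluorescence will also be logged during incubation for comparison.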